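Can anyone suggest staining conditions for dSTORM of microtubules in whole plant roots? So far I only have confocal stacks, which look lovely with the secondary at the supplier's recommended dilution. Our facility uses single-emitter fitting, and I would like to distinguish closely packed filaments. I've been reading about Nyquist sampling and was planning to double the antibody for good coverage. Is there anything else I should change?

Go the other way with your secondary, and by a lot. Coverage only helps if the software can locate individual blinks. The wall keeps you from using ordinary TIRF, so you light up dye well beyond the focal plane, and packed filaments have several dyes shining at once. Even a routine 1-10 µg/mL can reconstruct as mush. Confocal brightness won't warn you about this.

Use about 1 µg/mL primary throughout. Split your roots among 0.02, 0.04, 0.1 and 0.4 µg/mL Alexa Fluor 647 F(ab')2, give them three hours at 37°C, then wash and postfix. Take 20,000-30,000 frames at roughly 20 Hz, with the beam just under the critical angle.

Rank the samples using a precision estimate that accounts for background, and pick the best one whose filaments you can still follow without gaps. I'd expect 0.04-0.1 µg/mL. Dotted lines mean you may have overdiluted or damaged the sample.

Not every lab finds the same benefit, so check yours by measuring lone microtubules, which should be around 50-60 nm wide.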